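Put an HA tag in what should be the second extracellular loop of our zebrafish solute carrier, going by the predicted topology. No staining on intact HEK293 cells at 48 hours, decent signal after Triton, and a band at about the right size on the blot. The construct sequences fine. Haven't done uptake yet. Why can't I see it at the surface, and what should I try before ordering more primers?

My best bet is that the protein is stuck in the ER, either because the tag disrupts folding or because a fish protein folds poorly at 37 °C. Alternatively, the loop is really cytosolic, or it is outside but the epitope is masked by glycans or sits too close to the membrane.

Look at your Triton images first. A reticular pattern with a nuclear ring suggests ER retention, while a crisp cell outline favors the other two. Puncta suggest endosomes or lysosomes, so check whether the mammalian ortholog normally lives there.

Next, grow a plate at 28 to 30 °C for the final 24 hours and stain live on ice, with a known extracellular HA construct as a control. Run uptake alongside untagged and empty vector controls. Activity means some protein reaches the surface, while activity only without the tag implicates the insertion. If neither works, check whether the family needs a partner such as CD98hc or basigin.

If it seems to reach the surface, confirm by surface biotinylation, then compare intact cells with cells given about 20 µg/ml digitonin. Staining that appears with digitonin, while a luminal ER marker stays dark, points to a cytosolic tag.

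If you do need primers, use the AlphaFold model to choose a long, poorly conserved outer loop, and flank the tag with short flexible linkers.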